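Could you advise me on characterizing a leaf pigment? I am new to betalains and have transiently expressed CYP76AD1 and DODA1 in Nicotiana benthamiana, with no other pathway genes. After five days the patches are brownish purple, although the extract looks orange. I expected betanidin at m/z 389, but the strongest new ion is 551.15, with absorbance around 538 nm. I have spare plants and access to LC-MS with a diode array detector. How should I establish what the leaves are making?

Your 551 ion arises when the plant adds glucose to the betanidin made by your two enzymes. Betanidin itself is unstable and may never be detectable. The familiar name for that mass is betanin, the 5-O-glucoside, but in these leaves you should expect mainly gomphrenin I, probably because a host glucosyltransferase prefers position 6. Betanin, isobetanin and gomphrenin I share their mass, their glucose loss and approximately their absorbance maximum, so your identification has to rest on retention time.

First, get standards of both gomphrenin I and betanin. This matters more than anything else in the plan. Globe amaranth flowers (Gomphrena globosa) are a source of the former, and beetroot extract will mark betanin and isobetanin.

Next, repeat the infiltration across several leaves and harvest on more than one day, as the mixture varies. Leave some tissue uninfiltrated, and give other patches your two genes plus a betanidin or cyclo-DOPA 5-O-glucosyltransferase. Those patches should contain betanin with practically no gomphrenin I, and considerably more pigment.

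Grind the samples frozen and extract on ice at 10 microliters per milligram, using 50% methanol with 0.5% formic acid and 1 mM ascorbic acid. Try a C18 separation rising from 2% to 22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and proceed only once the standards separate.

Plot m/z 551.1 and 389.1. Any 389 directly beneath a 551 peak is probably fragmentation. Check 470 nm and m/z 340.1 for yellow vulgaxanthin I too, since an orange extract can still contain gomphrenin I.

Finally, line up your peak with the standards and spike separate portions with each. The correct standard should raise your peak without dividing it. Do this even if the answer seems obvious, because the gomphrenin I expectation has little published support, the enzyme is unidentified, and other hosts may behave differently.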